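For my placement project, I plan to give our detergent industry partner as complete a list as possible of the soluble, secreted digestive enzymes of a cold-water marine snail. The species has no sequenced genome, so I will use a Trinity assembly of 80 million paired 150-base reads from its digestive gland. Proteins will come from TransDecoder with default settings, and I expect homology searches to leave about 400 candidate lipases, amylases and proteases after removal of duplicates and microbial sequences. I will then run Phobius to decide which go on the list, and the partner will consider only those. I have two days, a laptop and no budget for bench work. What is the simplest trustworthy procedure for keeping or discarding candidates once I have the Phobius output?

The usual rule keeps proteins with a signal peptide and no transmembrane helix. Both features are hydrophobic stretches, however, and Phobius separates them partly by position. What happens if the predicted start is wrong? TransDecoder can translate from a transcript's edge or from an upstream in-frame methionine. Either adds residues that push a real signal peptide inward, where it could be called a helix. Even an ORF labelled complete could be lost this way.

The recommended procedure is to correct starts before discarding anything. Select every protein with no signal peptide but an early helix, taking roughly the first 70 residues as an untested window. Trim to the nearest methionine upstream of that helix and rerun Phobius. Merge those gaining a signal peptide with the original positives, then remove proteins with remaining helices. Candidates missing their N-terminus or lacking a suitable methionine stay as provisional entries if their closest homologues are secreted. Discard the other negatives.

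One precaution is worthwhile: flag rescued proteins and check that homologues begin near the new start, since trimming could make a real anchor resemble a signal peptide. This should fit comfortably within two days, although the number recovered is unknown until the rerun.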